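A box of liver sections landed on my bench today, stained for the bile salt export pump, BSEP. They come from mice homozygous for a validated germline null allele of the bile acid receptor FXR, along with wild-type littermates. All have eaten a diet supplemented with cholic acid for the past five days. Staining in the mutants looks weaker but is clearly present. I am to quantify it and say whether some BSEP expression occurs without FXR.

Could the remaining signal be left over from a time when the receptor was working? That happens when a ligand induces its target first and the receptor is deleted later. Expression can then hang on for weeks, and the remedy is to withhold the ligand, delete, and resupply it.

These animals inherited two null alleles, though. Their livers have never contained functional FXR, so none of their BSEP can date from earlier FXR activity. Rearranging the feeding schedule would have no such remnant to remove.

I will do the ordinary comparison. I'll image both genotypes with identical settings, score canalicular staining blind, subtract background using a suitable negative control, and average fields within each mouse. Then I'll divide the mutant mean by the wild-type mean and give an interval based on variation between animals.

If the staining is specific and above background, I can say that some BSEP is expressed without FXR on this diet. The sections won't tell me what drives it, so I will leave that question open.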